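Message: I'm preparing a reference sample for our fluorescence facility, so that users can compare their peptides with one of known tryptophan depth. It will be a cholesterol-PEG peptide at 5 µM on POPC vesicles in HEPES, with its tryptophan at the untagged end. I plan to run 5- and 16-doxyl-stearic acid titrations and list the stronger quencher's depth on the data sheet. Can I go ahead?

Reply: Your certified value would rest on markers attached to flexible tails. Anything so loosely held can act well away from its advertised position.

With your type of conjugate, 16-doxyl can be the only effective quencher even though the tryptophan faces water, probably because the label snorkels upward. Your sheet could be 1–2 nm too deep, and every user would inherit the error.

Change the rule first: if 16-doxyl quenches and 5-doxyl doesn't, list no depth and verify probe incorporation. Measure acrylamide quenching at 290 nm excitation and record spectra, both with and without vesicles, including an untagged control. Confirm attachment separately using di-8-ANEPPS. If bound peptide keeps most of its acrylamide sensitivity and emits near 350 nm, offer it as a surface-exposed reference, with its depth marked as undetermined.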